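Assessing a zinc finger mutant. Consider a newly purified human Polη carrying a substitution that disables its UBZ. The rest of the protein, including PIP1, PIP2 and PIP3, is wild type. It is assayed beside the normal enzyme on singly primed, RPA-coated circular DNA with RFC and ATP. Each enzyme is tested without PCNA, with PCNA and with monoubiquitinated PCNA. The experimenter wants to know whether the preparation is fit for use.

Begin by listing the motifs that remain. When Polη lacks all three PIP boxes, both forms of PCNA reduce extension, apparently because the loaded clamp obstructs the primer end and the enzyme cannot overcome it. The present protein retains PIP1 and PIP3, the boxes that overcome this obstacle. The straightforward prediction therefore holds: disabling ubiquitin binding removes only the extra benefit of ubiquitin.

Quantify the fraction of primers extended beyond a set length in each lane. Compare the mutant's no-PCNA value with that of a reference preparation to establish its catalytic activity. Then divide each clamp value by the same enzyme's no-PCNA value.

A sound preparation gives a ratio above one with PCNA and about the same ratio with ubiquitinated PCNA. Wild type should be stimulated by PCNA and further by the ubiquitinated form, which confirms that the clamps load and that the assay can detect an additional gain. Accept the mutant if it meets these conditions within replicate variation. A decrease with either clamp would be unexpected for this protein and should be investigated.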